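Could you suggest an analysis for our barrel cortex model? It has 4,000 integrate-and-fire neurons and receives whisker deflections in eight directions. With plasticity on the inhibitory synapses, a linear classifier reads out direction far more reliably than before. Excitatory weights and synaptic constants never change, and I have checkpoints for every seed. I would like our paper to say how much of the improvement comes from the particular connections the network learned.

Test whether stronger inhibition alone reproduces it. Generate new networks from your initial weight distribution, scale their inhibition to the trained mean, and leave plasticity off. Confirm comparable rates, irregularity and correlations, then train fresh classifiers. Report (trained − matched) / (trained − initial), using held-out accuracy, as the share that balance leaves unexplained. It can be almost nothing, although evidence beyond easy tasks is thin, so also test closer deflection angles.

A weight shuffle cannot settle this. It separates each cell's inhibition from its drive, which can wreck decoding even when learned wiring is unnecessary.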